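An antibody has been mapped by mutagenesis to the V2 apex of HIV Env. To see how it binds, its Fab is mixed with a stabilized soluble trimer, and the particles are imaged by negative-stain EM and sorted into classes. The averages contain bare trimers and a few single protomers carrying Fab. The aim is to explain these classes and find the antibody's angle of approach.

Class averages show binding only to conformations the antigen can reach. Closed trimers bury parts of V2 that lone protomers expose, so this pattern can arise without Fab destroying anything. Occluded-open trimers expose those surfaces too, rotating their protomers outward while staying assembled. Because the N156 glycan stabilizes the apex, removing it can make intact complexes readily visible. Therefore, if N156 loss improves neutralization, make N156Q and retain the other stabilization. Some N156 mutants bind PGT145 poorly and form more non-native particles, so test binding before PGT145 purification and confirm trimers by EM before adding Fab. Evidence is limited, so image the parent alongside.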